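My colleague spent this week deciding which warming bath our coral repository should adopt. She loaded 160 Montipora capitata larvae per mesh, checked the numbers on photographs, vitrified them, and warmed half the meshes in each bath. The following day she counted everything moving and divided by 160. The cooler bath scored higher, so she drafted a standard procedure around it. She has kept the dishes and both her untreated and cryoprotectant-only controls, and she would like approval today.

The choice of bath is not yet supported. Her starting numbers are sound, but the calculation assumes that every moving body represents a different larva. Vitrified larvae can apparently fracture into convincing miniature swimmers, enough to inflate apparent recovery roughly two- to threefold. The cooler bath might score higher because it produces more pieces.

She should first restrict the count to directional swimmers of normal shape. Well-formed fragments will pass that filter, so the essential step is to measure an unbiased sample of about 100 from each bath and each control. On calibrated photographs, half the major axis, b, and half the minor axis, c, give the volume (4/3)πb²c. Each bath's percentage should then be presented with its volume histogram and its median relative to untreated larvae.

A large drop that is absent from the cryoprotectant-only group would suggest fracture and make the percentage an upper limit on survival. Multiplying that percentage by the ratio of mean swimmer volume to mean control volume would estimate swimming tissue recovered, although this index is unvalidated. Fracture has been little studied, so she should check that any ranking holds across her meshes before we approve the procedure.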